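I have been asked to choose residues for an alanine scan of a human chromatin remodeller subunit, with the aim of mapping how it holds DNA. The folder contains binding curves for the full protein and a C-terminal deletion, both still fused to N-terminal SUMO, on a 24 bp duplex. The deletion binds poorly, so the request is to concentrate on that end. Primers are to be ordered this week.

Before choosing residues, I need to know that this end really dominates binding. SUMO might mask another contact that the full protein can spare but the deletion cannot. I would then leave a real binding surface out of my scan.

I will cleave SUMO from both, repurify them, and compare KD(deletion)/KD(full) before and after cleavage. I will use 20, 40 and 60 bp duplexes, since length alone could overturn the answer. If the untagged deletion still binds poorly, I will scan that end. If it recovers, I must look more widely.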